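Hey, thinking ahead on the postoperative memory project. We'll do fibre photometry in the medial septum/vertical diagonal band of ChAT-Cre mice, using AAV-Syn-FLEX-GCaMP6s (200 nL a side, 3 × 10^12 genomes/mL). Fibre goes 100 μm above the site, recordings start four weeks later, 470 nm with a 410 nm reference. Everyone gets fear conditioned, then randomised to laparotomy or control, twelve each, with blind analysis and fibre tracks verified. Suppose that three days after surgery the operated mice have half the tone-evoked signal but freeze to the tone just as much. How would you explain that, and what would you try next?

The signal begins as calcium entry into septal and diagonal band cholinergic neurons, which supply much of the hippocampus's acetylcholine. Freezing to a conventionally conditioned tone depends mainly on auditory inputs to the amygdala and its brainstem outputs. Septal neurons can therefore respond to the tone without being needed for freezing, and both groups learned the association before surgery.

Calcium then becomes fluorescence, some of which is absorbed by blood before reaching the fibre. Surgery could alter that loss, but steady attenuation largely cancels in ΔF/F, and the 410 nm reference helps with motion and partly with blood effects. Residual artefact is unlikely to halve a robust response. The final division matters more, since higher resting fluorescence shrinks ΔF/F and a noisier baseline shrinks z-scores. Either denominator would need roughly to double to explain the result alone, which should be evident in the raw traces.

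On the behavioural side, near-ceiling freezing could conceal a weaker memory. This matters only if freezing is very high, and it is not needed to explain the dissociation.

The likeliest explanation is that surgery reduces the cholinergic response to the tone while sparing an amygdala-dependent memory that does not require the full response. After inspecting both raw channels, the next step is to record during a hippocampus-dependent test, such as recall in the original context or trace conditioning in a new cohort. A hippocampal acetylcholine sensor would show whether release also falls. If a deficit appears, inhibiting these neurons in controls and stimulating them after surgery would test causality.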